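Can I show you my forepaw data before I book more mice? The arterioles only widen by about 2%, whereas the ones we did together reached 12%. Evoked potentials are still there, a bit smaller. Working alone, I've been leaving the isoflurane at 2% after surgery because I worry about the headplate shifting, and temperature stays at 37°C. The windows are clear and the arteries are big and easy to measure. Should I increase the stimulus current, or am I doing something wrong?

Leave the current alone for now, because the 2% isoflurane is almost certainly the problem. Above roughly 1.5% it is a strong vasodilator, so those big, easily measured arteries are probably already near their limit. It also depresses cortical activity and blood pressure, which fits your smaller evoked potentials.

After surgery, come down to about 1%, or whatever we used together, and wait 20 to 30 minutes for resting diameter to settle. At 1%, dilation is usually preserved, though it peaks later than in awake mice. Watch breathing and check that the mouse stays adequately anaesthetised, using local anaesthetic at the wound. For the headplate, dry and score the skull, use cyanoacrylate plus dental cement, and let it cure fully before lightening. Lay out everything beforehand so you're free to watch the animal.

The dose that blunts responses varies between labs, so book just one or two mice, and measure the same arterioles with the same stimulus at 2% and again at the lower level. You should see resting diameter shrink, evoked potentials grow and dilation return. If the potentials stay small, reseat the paw electrodes and check you're over the forepaw area. If they recover but dilation doesn't, check breathing and oxygenation, then ask the vet about medetomidine with about 0.5% isoflurane.

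Do bring the traces, along with resting diameters from both sets of experiments, since that comparison may settle it before you use another mouse. Keep the 2% data separate from the rest.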